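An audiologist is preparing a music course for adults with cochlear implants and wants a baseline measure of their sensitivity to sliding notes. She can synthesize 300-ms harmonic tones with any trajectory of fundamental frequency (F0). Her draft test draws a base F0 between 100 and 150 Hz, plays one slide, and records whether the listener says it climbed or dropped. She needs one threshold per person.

**1. Why might the draft misjudge a listener?**

People tend to say that high notes climbed and low notes dropped. Drawing F0 at random makes height useless, yet they keep relying on it. Fast downward slides can begin above the whole range of bases and get called climbs, so a larger change may lower accuracy. No single bias correction handles an error that varies with both base and rate.

**2. What should she run instead?**

She should use an odd-one-out task in which height is matched. On every trial, she draws a new base and creates both slides between that base and base × 2^(0.3 × rate), with rate in octaves/s. A randomly chosen slide comes first. Its duplicate and its reverse follow in either order, and the listener identifies the one unlike the first. Gaps last 300 ms, and levels vary by only ±3 dB because unusual loudness draws choices.

Training runs at 11 octaves/s until 16 of 20 answers are right. After several failed blocks she tries 21, and stops if that fails too. Testing mixes doubling rates from 0.17 to 11 octaves/s, ten trials for each rate and direction. She then moves the range to surround that person's transition.

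**3. How does she obtain and verify the threshold?**

She fits a Weibull function of log rate to each target direction, weighted by trial count, with Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses. Using the inverse normal z, she calculates d′ = z(P_rising) + z(P_falling) and reports the rate at 0.77, naming this convention. Stricter criteria may land on a plateau. A curve that never crosses is unmeasurable.

These settings have limited support and were meant for children, so she should pilot them. Opposing trends across base F0 for the two directions, or worsening scores on fast drops, would show that height still matters.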